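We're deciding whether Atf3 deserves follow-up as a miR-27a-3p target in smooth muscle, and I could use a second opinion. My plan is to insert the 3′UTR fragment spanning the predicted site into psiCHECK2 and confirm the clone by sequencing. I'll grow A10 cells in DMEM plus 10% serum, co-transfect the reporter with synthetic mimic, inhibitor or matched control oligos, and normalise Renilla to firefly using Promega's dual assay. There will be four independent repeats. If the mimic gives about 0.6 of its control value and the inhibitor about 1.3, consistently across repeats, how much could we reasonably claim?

I start with what separates the mimic wells from their controls. They share the plasmid, cells and transfection chemistry, and the matched oligo accounts for the general burden of introducing small RNA. Because psiCHECK2 carries both luciferases on one plasmid, differences in delivery and cell number should cancel well.

Could the mimic depress expression nonspecifically? A general reduction would affect both enzymes, so it would have to hit Renilla about 40% harder than firefly to give 0.6. The promoters differ, so cancellation isn't guaranteed, but the inhibitor moves the ratio the other way. I wouldn't expect toxicity or overloading of the silencing machinery to give that reciprocal pattern. It fits much better with added miRNA increasing repression and the inhibitor relieving endogenous repression. The smaller inhibitor effect is reasonable, since it can only undo the repression already present.

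What wouldn't cancel is a real miR-27a-3p effect elsewhere on the reporter, through a cryptic vector site or a regulator of one promoter. That could produce both directions, and I can't exclude it without empty-vector or seed-mutant controls. Still, it would need to explain most of a 40% drop, and the predicted site in the insert is the likelier cause. I see this as a limit on claiming the exact binding site, and no reason to discount the result.

I would claim that miR-27a-3p negatively regulates a reporter carrying the Atf3 3′UTR fragment in A10 cells, with about 40% repression by the mimic and a 30% increase on inhibition, supporting Atf3 as a candidate target. That deserves follow-up. I would next mutate the seed match, with empty vector alongside, to see whether both responses disappear, then measure endogenous Atf3 mRNA and protein. Those results would justify calling it a direct target in these cells.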